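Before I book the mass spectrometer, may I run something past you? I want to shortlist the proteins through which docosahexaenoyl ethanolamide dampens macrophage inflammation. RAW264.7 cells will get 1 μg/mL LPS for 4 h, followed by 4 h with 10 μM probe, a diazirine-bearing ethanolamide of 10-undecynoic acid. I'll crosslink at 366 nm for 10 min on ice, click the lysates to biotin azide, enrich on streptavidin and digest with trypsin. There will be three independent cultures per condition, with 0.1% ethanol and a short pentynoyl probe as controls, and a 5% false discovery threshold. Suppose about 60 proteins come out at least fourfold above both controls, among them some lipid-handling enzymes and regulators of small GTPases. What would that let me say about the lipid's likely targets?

At first glance, you'd have 60 candidate targets, and lipid enzymes and GTPase regulators would suit an anti-inflammatory mechanism. The replication and controls would support real enrichment.

But what is doing the binding? Your probe has an eleven-carbon chain with no double bonds, whereas docosahexaenoyl ethanolamide has 22 carbons and six cis double bonds. They share little beyond the head group. A protein that recognises the long polyunsaturated chain could be missed entirely, while proteins that accept any moderately greasy amide would be labelled. The pentynoyl control doesn't rescue this, because the longer probe will enter membranes and hydrophobic pockets more readily, which alone could give fourfold enrichment.

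So you'd have a list of proteins labelled by a medium-chain ethanolamide. Some might also bind your lipid, but you couldn't tell which. I'd hold the booking until you have a diazirine and alkyne probe that keeps the docosahexaenoyl chain. Check that it still dampens the LPS response, include competition with excess parent lipid, and use your present probe as a control.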